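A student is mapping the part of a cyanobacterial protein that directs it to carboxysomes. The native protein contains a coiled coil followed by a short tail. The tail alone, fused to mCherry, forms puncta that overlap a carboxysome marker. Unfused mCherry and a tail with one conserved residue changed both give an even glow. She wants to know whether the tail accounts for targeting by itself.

1. What would most people try first, and why does it fall short?

They would claim sufficiency from those controls. Yet limited evidence suggests mCherry self-associates, which could replace the coiled coil while leaving both controls diffuse.

2. What should she build?

She needs otherwise identical tail fusions to monomeric superfolder GFP (V206K) and two dimerizing variants (V206A and N149Y), expressed at similar levels, plus each free tag.

3. How should she interpret them?

If the monomeric fusion localizes, added pairing is unnecessary. If only the dimerizing fusions localize and free tags stay diffuse, the tail is sufficient when dimerized.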